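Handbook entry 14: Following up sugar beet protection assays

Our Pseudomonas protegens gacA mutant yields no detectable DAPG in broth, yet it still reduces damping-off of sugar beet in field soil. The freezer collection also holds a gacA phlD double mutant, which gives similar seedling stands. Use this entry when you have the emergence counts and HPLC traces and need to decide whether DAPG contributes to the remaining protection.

1. Record the phlD result as inconclusive. PhlABC can remain active without GacA and convert outside phloroglucinol into DAPG.
2. Delete phlA in frame in the gacA background, because this blocks that conversion.
3. Compare all three strains in soil, since broth lacks potential precursor sources.
4. Grow each with and without phloroglucinol (50 µg/mL in agar, if noninhibitory), including solvent and phloroglucinol-only controls. Measure inhibition and DAPG to test conversion.
5. If only gacA phlA protects less and fails to respond to feeding, DAPG probably contributes. Complement the deletion to exclude unrelated defects.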